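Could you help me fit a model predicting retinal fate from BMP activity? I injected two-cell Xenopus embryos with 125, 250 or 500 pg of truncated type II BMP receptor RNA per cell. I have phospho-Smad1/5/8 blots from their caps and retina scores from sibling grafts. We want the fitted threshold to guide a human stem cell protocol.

Measure phospho-Smad2 before fitting. This receptor can suppress Activin/Nodal while only partly blocking BMP, and dual blockade promotes retina, distorting your threshold. Reports vary, so check your own caps.

Extend the series down to 30 pg and blot both phospho-Smads, dividing each phospho/loading ratio by its control's. Fit only doses leaving phospho-Smad2 within control variation. If none qualifies, change inhibitors or model dual inhibition.

Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so compare retinal differentiation with and without Activin/Nodal inhibition before transferring anything.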